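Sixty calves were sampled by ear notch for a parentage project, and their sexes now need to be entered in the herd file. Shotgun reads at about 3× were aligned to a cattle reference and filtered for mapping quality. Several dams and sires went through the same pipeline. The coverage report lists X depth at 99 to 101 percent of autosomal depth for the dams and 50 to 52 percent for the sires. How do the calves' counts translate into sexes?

Use the conventional rule, calling XX when the confidence interval for relative X coverage lies above 0.80 and XY when it lies below 0.60.

To see why, suppose chromosome i has length Lᵢ and copy number cᵢ, and a fraction mᵢ of its reads survives mapping and filtering. Random fragmentation makes its count Nᵢ proportional to Lᵢcᵢmᵢ. The density dᵢ = Nᵢ/Lᵢ removes length, and the ratio dX/dᵢ removes sequencing effort.

Averaging that ratio across the 29 cattle autosomes gives Rx. Its interval is Rx ± 1.96 × s/√29, where s is the standard deviation of the ratios. If b denotes read recovery on X relative to autosomes, females centre on b and males near b/2.

When b is well under one, as in sheep aligned to Oar_v4.0, females fall short of 0.80 at any depth, and boundaries must be placed between the observed clusters. Here the dams and sires already sit at one and one half, so b is effectively one. The standard boundaries therefore fit, and any calf meeting neither remains undetermined.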